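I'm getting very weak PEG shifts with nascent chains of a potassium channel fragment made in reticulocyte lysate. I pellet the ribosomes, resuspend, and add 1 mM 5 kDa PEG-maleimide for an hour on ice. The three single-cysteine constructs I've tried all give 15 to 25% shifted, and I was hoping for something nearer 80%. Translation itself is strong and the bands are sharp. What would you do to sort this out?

My first suspect is reductant carried over with the pellet. Lysate reactions often contain about 2 mM DTT, which, along with residual globin thiols, consumes maleimide. Dilute the translation into DTT-free buffer and spin through a 0.5 M sucrose cushion, then rinse the pellet. Resuspend gently but thoroughly in 20 mM HEPES, 100 mM NaCl and 5 mM magnesium chloride at pH 7.2 to 7.4. Dissolve the PEG-maleimide just before use, because hydrolysed reagent gives the same symptom.

In the same experiment, treat one aliquot with 1% SDS and label it at room temperature. This is the quickest way to separate chemistry from accessibility, and it should reach about 80%.

If only the SDS sample labels well, the reaction is slow or the cysteines are buried. Try 2 mM reagent for 1, 2, 4 and 6 hours on ice. A rising signal means you just need longer. Persistently low labelling is expected within roughly 30 residues of the P site, and folded or hydrophobic segments can protect sites further out. A cysteine in a polar stretch over 50 residues out makes a good positive control. Even sites outside the tunnel may level off well below 80%, depending on the chain, so judge burial against exposed positions in the same fragment.

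If the SDS sample is also weak, try a new reagent lot, then address oxidation by treating with 1 mM TCEP before the cushion. Remove TCEP too, since it also reacts with maleimide.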